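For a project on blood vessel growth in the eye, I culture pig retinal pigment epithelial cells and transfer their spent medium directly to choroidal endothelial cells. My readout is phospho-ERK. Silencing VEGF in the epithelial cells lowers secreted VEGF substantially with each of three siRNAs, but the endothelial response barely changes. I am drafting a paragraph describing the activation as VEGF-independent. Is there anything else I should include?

**Best answer:** Include a dose curve of the medium before making that claim. If the cells are responding maximally, the VEGF left after silencing, together with other growth factors, may be enough to keep them there. Your present result cannot distinguish that from VEGF being irrelevant.

Apply control medium as collected and diluted 5-, 20-, 50- and 100-fold in serum-free medium, lysing at the same early time throughout. Keep diluting if phospho-ERK stays flat. You want a dose slightly below the top of the curve with plenty of signal over baseline. A dilution borrowed from another cell pairing may not suit yours, and if your neat medium proves submaximal, your original comparison was fine.

Otherwise, fix the new dose and run fresh replicates with control and silenced media diluted alike. If a gap appears, add recombinant VEGF back to the level in the diluted control and see whether it closes. A neutralising antibody that recognises pig VEGF offers a separate check. Expect only a partial reduction, because ERK has many inputs. Describe both doses in your paragraph, as an effect in diluted medium does not prove that VEGF is required at full strength or in the eye.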